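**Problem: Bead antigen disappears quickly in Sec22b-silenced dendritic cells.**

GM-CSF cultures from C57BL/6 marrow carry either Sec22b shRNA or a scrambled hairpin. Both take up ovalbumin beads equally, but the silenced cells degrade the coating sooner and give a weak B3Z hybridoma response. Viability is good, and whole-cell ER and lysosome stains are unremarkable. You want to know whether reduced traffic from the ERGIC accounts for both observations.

**Possible cause:** The hairpin may have wiped out most IRAP/syntaxin 6 storage endosomes, a change invisible to those stains. Deficiency of the aminopeptidase IRAP produces both symptoms even when phagosomes receive ER proteins.

**Main check:** Label Sec22b alongside IRAP and syntaxin 6. Image ten or more confocal planes below saturation, with one set of settings throughout. For every cell, plot mean marker intensity against Sec22b. Suspect depletion when the cells with least Sec22b are dimmest for both. To recognize syntaxin 6 that has merely moved, compare its outside-to-inside Golgi ratio between cultures, using signal per area on sum projections.

**If both are normal:** Look for another cause.

**If both are low:** Give beads for 20 minutes and chase for zero or 40. Read LAMP1, Rab7 and ovalbumin on isolated phagosomes by flow cytometry, and assess ER delivery through phagosomal calnexin. Include IRAP-knockout cells where available.

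**Caution:** This cause is plausible but unproven, and may be off-target. Verify that hairpin-resistant Sec22b corrects the staining and the B3Z response.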